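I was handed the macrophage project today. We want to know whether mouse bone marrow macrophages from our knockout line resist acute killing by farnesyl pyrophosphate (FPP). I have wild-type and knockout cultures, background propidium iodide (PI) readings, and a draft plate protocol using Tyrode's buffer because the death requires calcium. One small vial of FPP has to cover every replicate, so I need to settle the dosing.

The draft sends my scarce lipid straight into calcium, where it can precipitate. A calcium-free stock won't help once it reaches the well. I need to let the cells meet FPP first and supply calcium afterward.

I'll wash twice with calcium-free PBS, cover the cells with 80 µL of 0.9% NaCl containing 2.5 µg/mL PI, and read a baseline. Next I'll mix in 20 µL of 5× FPP in saline. After exactly 10 minutes, I'll add CaCl₂ to 2 mM, mix, and read twice a minute for an hour, normalizing to baseline.

For P815 cells I'd expect a threshold near 10 µg/mL this way, against 30–60 in Tyrode's. Macrophages may differ, so I'll titrate wild-type cells in small steps from 6 to 30 µg/mL, with FPP-only and calcium-only wells.

Other buffer differences could contribute to the saving, so I'll try both orders in saline and look for precipitate. This setup lets me compare genotypes, but any claim about potency in tissue will need calcium throughout.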